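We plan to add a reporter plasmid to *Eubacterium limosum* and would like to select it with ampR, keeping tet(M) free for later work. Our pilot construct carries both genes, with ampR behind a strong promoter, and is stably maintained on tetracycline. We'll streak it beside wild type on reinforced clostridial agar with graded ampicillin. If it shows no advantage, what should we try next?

The usual suspect would be a plasmid that cannot replicate, but stable maintenance on tetracycline answers that.

Look instead at how little the pilot samples: one drug, in one kind of culture. Resistance belongs to a gene and its test conditions together, so a failure in one setting leaves the others open. Your setting happens to be one where ampR doesn't protect this species, and moving to another gene would cost you a usable marker.

Keep the construct and try carbenicillin plates and broth. In *E. limosum*, ampR selects on carbenicillin agar at roughly 15–25 µg/ml, and protects against about 5 µg/ml ampicillin in liquid. Nobody has established why ampicillin agar differs.

Those figures are approximate, so put carrier and wild type on opposite halves of plates containing 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin. Expect the customary 50–100 µg/ml to stop both. Titrate each drug separately in broth. Then plate fresh transformants beside a no-DNA control, starting at 20–25 µg/ml carbenicillin, and confirm that the colonies carry your reporter plasmid.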